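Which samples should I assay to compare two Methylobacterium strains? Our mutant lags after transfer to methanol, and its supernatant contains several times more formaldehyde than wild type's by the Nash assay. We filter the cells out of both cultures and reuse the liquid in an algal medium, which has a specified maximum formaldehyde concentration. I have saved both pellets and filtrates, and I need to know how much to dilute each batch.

Assay the filtrates. You would need the pellets if you were asking whether internal formaldehyde explains the lag, because heavy release can come either from overloaded cells or from viable cells with a normal pool. Your specification concerns the liquid passed to the algae, and formaldehyde there counts equally however it escaped.

Take a fresh, well-mixed sample of each batch after filtration. Run the Nash assay in triplicate at 412 nm, with standards prepared in unused medium. Dilute any sample that exceeds the standard range, and spike one aliquot with a known amount to check recovery. Test each harvest separately, since concentration changes as a culture passes through its lag.

With a formaldehyde-free diluent, the minimum dilution factor is the measured concentration divided by the permitted concentration. A batch at four times the limit therefore needs at least three volumes of diluent per volume of filtrate. Allow a margin for assay error and confirm the finished blend. Your mutant's higher reading does mean that its liquid needs more dilution whenever it exceeds the limit.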